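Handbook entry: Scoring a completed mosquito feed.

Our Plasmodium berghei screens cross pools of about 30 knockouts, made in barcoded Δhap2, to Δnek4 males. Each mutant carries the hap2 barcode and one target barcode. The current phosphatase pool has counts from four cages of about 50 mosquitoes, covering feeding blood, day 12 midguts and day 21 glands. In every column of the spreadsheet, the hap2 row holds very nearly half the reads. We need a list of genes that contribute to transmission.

Score this pool by the standard comparison with input blood. Donor trouble arises when the mutation used to remove male fertility also carries a cost after fertilization, as Δmap2 appears to do. It shows up as a background share that slips below half or fluctuates in mosquitoes. Here the Δhap2 share stays at the inherited 50% through to glands in every cage, so there is no reason to replace the donor or repeat the cross.

1. Match each midgut and gland sample to the blood that fed that cage. Pools drift between mice, and the wrong input would make that drift look like a phenotype.
2. Convert target counts to fractions of all target reads. The hap2 row is common to the whole pool and says nothing about individual genes.
3. Mark targets below about 1% in the input as uncertain. With only around 20 oocysts per mosquito, rare mutants fluctuate heavily by chance.
4. Divide each mosquito frequency by its input frequency and take log2. A score of minus one then means that relative abundance has halved.
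5. Summarize the mean and spread across the four cages. Consistent depletion is stronger evidence than a large loss in one cage.
6. Confirm that controls with known transmission defects have declined, since this shows that the screen can detect a real loss.
7. Read midgut and gland scores together. Barcodes report DNA, so an oocyst that replicates its genome without making sporozoites can score normally at day 12.
8. Record unchanged targets as having no detected defect. The male supplies an intact allele that can cover functions needed in the zygote or later.
9. Grow the pool in a wild-type background to look for interactions in blood, and retest shortlisted genes as clonal knockouts, because a pooled score alone does not establish a gene's role.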